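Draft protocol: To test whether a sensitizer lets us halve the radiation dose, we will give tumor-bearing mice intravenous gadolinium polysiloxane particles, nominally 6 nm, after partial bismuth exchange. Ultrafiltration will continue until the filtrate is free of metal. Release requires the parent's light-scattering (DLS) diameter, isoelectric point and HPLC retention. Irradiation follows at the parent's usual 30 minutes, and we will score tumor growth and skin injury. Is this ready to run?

Comments: Toxicity from leftover free metal is the obvious concern, and your washing endpoint addresses it.

The weak point is a schedule inherited across a processing step, for material on the borderline of excretion. Passage through a sieve drops steeply as objects approach the pore size, so nearly identical preparations can be retained for very different times.

Renal filtration tails off at about 6–8 nm. Your processing may enlarge the typical particle, probably by removing the smallest, and leave the blood heavily loaded at 30 minutes. Extra skin injury could then persuade you that lowering the radiation dose spares little.

Your three release tests cannot vouch for clearance, and DLS can overlook 1–2 nm. Before running:

1. Compare parent and product by Taylor dispersion analysis with ICP-MS detection.
2. Even if they agree, inject each at the treatment dose and sample at least three mice at 30 minutes, 1, 4 and 24 hours, and 7 days.
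3. Assay both metals in blood, tumor, kidney, liver, spleen and tissues in the field.
4. Replace "30 minutes" with a time when blood and skin levels are down and tumor levels remain high.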